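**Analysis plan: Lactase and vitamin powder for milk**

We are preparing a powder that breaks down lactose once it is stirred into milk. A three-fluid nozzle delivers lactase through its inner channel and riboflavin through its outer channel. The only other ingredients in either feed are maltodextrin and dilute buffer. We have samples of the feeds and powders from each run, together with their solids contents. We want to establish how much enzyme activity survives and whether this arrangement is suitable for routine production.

A drying droplet stays wet longest at its core, so small molecules can diffuse inward and meet enzyme that is still active. When the small molecule is the enzyme's substrate, it can be consumed early, which favors feeding the enzyme outside. Riboflavin is not a substrate for lactase, and lactose arrives only with the milk. We will therefore keep lactase inside. We will calculate retention as powder activity divided by combined feed activity, both per gram of solids, and report its mean and spread across runs. Any shortfall will be treated as ordinary processing loss.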